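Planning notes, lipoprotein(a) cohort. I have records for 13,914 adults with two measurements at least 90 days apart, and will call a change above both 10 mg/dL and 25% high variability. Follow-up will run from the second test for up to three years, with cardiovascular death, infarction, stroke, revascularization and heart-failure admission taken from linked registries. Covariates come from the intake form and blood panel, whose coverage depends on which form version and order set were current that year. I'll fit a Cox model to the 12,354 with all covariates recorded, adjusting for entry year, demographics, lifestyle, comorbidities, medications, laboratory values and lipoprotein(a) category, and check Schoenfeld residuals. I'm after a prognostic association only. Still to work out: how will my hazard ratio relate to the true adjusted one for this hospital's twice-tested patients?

It should estimate the true adjusted hazard ratio with little or no bias from the exclusions. Dropping 1,560 patients, about 11%, would distort it if having a complete record depended on outcome even after accounting for variability and the covariates. Here the gaps follow the form version and order set in use that year, and entry year is already in the model. The retained patients may overrepresent some years, but within a year they should show the same relationship between variability and events as everyone else. The cost is precision, with standard errors roughly 6% larger if events are lost proportionally. I'll fit the complete-case model as planned.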